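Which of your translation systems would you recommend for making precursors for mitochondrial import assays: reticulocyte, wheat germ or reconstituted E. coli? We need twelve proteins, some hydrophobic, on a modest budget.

I'd choose rabbit reticulocyte lysate for all twelve. It is the standard for mitochondrial import, and its chaperones help keep hydrophobic precursors import competent. Radiolabelled imports need so little protein that its modest yield rarely matters.

A coupled transcription and translation kit is simplest. Start with 25 µl per protein, using about 0.5 µg of SP6 or T7 plasmid and 10 to 20 µCi of sulfur-35 methionine, for 60 to 90 minutes at 30°C. Use 2 to 5 µl per 50 µl import. One 40-reaction kit should cover screening and initial experiments.

The other systems suit narrower needs:

- Wheat germ is worth trying for proteins that translate poorly, or when hemoglobin distorts the gel around 15 kDa. However, some precursors made in it import badly, so test before buying much.
- Reconstituted E. coli is best when you want to add defined chaperones yourself. It usually costs more per reaction, and hydrophobic proteins tend to aggregate without help.

To save money, use PCR templates carrying a promoter and Kozak sequence with a PCR-compatible kit, and freeze the lysate in single-use aliquots. Check methionine counts first, and add a few at the C terminus if needed.

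Make hydrophobic precursors fresh and spin out aggregates before import. Include a control without mitochondria, since aggregates can pellet and resist protease, mimicking import.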